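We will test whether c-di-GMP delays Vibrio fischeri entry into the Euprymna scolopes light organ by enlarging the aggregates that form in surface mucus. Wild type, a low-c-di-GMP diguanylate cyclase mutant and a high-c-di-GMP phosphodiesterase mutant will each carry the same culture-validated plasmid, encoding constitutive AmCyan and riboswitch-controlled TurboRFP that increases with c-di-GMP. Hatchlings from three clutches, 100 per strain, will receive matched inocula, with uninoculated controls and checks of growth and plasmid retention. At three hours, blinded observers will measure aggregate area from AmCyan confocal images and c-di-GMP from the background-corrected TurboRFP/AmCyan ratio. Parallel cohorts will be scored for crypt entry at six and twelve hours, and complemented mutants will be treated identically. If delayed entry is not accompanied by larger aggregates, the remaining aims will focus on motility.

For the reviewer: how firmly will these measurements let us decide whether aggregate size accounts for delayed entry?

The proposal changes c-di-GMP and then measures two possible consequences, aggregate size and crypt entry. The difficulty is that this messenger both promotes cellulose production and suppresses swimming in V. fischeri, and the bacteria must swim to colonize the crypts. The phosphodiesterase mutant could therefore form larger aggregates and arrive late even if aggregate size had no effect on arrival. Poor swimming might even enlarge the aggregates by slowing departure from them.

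Larger aggregates would thus establish only an association. Would their absence be more decisive? That depends on whether the measuring tool leaves aggregation alone. By design, the sensor makes more TurboRFP as c-di-GMP rises, so any side effect of producing it will be greatest in the phosphodiesterase mutant. If the load weakens cohesion between cells, the strain predicted to form the largest aggregates could form ordinary or scattered ones, and the applicants would wrongly dismiss size. Reading area from AmCyan would faithfully record that artifact. Culture validation says little about behavior in host mucus, and normal aggregates in wild type or complemented strains would not clear a mutant that expresses more reporter.

I cannot say that this will happen, but the decision is unsafe until it is excluded. I recommend taking aggregate areas and entry times from separate animals inoculated with each strain carrying a plain constitutive label, such as GFP. If a strain aggregates differently with the sensor, both its AmCyan areas and its ratio in the host should be set aside.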